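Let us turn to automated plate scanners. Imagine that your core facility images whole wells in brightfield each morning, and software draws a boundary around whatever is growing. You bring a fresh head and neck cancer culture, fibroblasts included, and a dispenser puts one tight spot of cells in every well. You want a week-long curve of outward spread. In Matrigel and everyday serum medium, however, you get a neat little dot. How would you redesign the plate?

Many of you will say collagen I, since tumours invade through it. But remember who else is in that spot. Fibroblasts grip collagen and pull, and by about the fifth day they can have destroyed your gel. The software will faithfully draw a shrinking boundary, and you may think the tumour is regressing. Can you just use less? Nobody has established a safe amount. Save collagen for when contraction is what you want to study.

Give the gel one job, which is to stay put. Use Matrigel at 4 mg/mL with nothing added, 30 µL per well in a 96-well plate. Let it set for two hours, then deposit 5,000 cells in 5 µL.

Now let the liquid drive invasion. Take medium from nearly confluent cancer-associated fibroblasts, spin it, filter it, and mix it fifty-fifty with complete Endothelial Cell Growth Medium 2.

This has not been widely tested, so scan untreated wells from each patient right to the end. Then open the images yourselves, and look for gel pulling away from the wall.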